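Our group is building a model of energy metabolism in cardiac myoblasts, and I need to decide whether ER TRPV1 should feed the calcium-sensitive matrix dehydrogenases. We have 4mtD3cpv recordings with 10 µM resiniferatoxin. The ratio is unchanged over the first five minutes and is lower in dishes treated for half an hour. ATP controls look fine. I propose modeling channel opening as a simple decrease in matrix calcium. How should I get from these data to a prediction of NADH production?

Remeasure the early calcium input first, because your model could predict the wrong direction of change. The late decrease may be real, since prolonged resiniferatoxin can reduce ER–mitochondria contacts and matrix calcium. However, it can follow an initial rise too small for 4mtD3cpv. A leak working against SERCA delivers far less calcium at once than ATP does, so your control cannot rule this out.

Use mito-R-GECO1 for that first phase. Its Kd of approximately 0.14 µM lies near resting matrix calcium, whereas the FRET probe's is about four times higher.

Begin by transfecting cells 48 hours in advance. Keep 10 µM as your top dose and verify release with an ER probe, without assuming that nanomolar doses will substitute. In room-temperature, calcium-free solution with 1 mM EGTA, collect RFP images 5 seconds apart. Start with untreated cells, establish a baseline, and follow agonist addition for several minutes. Then apply 1 µM ionomycin to check responsiveness and residual stores.

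Next, convert each background-subtracted trace to (F − F₀)/F₀, using its baseline as F₀. Extract onset, amplitude and responder fraction relative to matched vehicle runs.

Validate any rise before fitting it. Run 100 µM ATP separately, confirm that TRPV1 knockdown and 10 µM 5′-iodoresiniferatoxin suppress the response, and measure the antagonist's own effect. Track matrix pH as well, since R-GECO1 brightens as pH increases. These checks matter because the rise-then-fall pattern has only limited support.

Finally, if the rise holds up, give the model an early increase and a later decrease. Retain 4mtD3cpv for comparing the late resting levels. The red signal is not an absolute concentration, and published Kd values differ, so simulate a range of small increases above 0.1 µM. The model may then predict brief dehydrogenase stimulation before a decline, which you can test by recording NAD(P)H autofluorescence over both periods.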